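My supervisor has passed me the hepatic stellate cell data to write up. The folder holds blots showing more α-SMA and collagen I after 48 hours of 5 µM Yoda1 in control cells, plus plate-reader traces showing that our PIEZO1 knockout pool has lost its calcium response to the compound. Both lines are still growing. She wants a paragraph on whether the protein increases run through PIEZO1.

These traces come from minutes of channel opening, while the blots reflect two days in which Yoda1 might also act elsewhere. Knockout often removes such slow effects, but published outcomes conflict, so I will check ours before writing.

I will blot both lines with matched vehicle in three independent experiments. For each protein, I will divide the knockout's log(treated/vehicle) by the control's and report the uncertainty. A ratio near zero, with strong control induction, supports dependence. Anything left could reflect unedited cells, so the word "off-target" must wait for validated null clones.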